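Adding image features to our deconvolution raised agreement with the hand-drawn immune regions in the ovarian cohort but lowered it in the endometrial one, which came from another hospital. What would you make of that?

My best bet is that the image features are picking up the other hospital's staining or scanning differences, especially if they were developed on the ovarian slides. Hospital and tumor type are confounded, though, so the scores alone can't establish that. I would consider these causes, in order:

1. The images differ technically. Stain, section thickness and scanner all shift features. Confirm that patches cover the same area in microns, then apply Macenko or Reinhard normalization, or retrain with stain augmentation. Recovery would support this explanation.

2. The morphology doesn't transfer. Endometrial stroma has small, densely packed nuclei that can resemble lymphocytes. If false positives cluster there, add endometrial training examples or reduce the image weight for that tissue.

3. The outlines follow different conventions or are incomplete. One annotator may mark only dense aggregates while another includes diffuse infiltrates, and either can miss a whole dense infiltrate, so a better prediction could score worse. Have one pathologist redraw a few sections from each cohort, blind to the predictions.

4. The images and spots are misaligned. Errors consistently displaced to one side of a structure suggest that registration needs redoing.

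The quickest way to separate these is to plot the score change per section, then inspect about 50 endometrial patches where adding images hurt most, alongside PTPRC, CD3D, MS4A1 and CD68 expression. A broad decline suggests staining, errors in one compartment suggest morphology, and a few bad sections suggest alignment, focus or an omitted infiltrate. Bootstrap by patient as well, to check that both changes exceed noise.

New immune calls backed by markers point to the outlines. To check, have a second pathologist blindly grade crops of both models' strong unmarked calls, shuffled with outlined and random spots. Grades above the random spots and resembling the outlined ones indicate omissions. Correct only the reviewed spots, then score both models on the original and corrected labels.

Treat the ovarian gain with some caution. If the outlines were drawn on the same H&E, image features can improve agreement without improving cell proportions. CD45 staining on a few adjacent sections per cohort would test that, and the regrading, independently.

Meanwhile, keep the expression-only model for the endometrial cohort. If the cause remains unclear, stain and scan spare endometrial sections at the ovarian site to separate those effects from tissue type.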